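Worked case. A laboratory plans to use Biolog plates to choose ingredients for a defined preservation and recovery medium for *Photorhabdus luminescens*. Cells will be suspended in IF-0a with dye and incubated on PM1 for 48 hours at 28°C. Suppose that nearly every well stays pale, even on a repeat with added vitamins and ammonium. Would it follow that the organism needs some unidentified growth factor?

Notice that the additions change while the underlying liquid stays the same. Such a series cannot distinguish something missing from something inhibitory, because both can produce failure after failure.

Here the constant is IF-0a, which is reported to inhibit *Photorhabdus* growth and respiration for reasons unknown. Nor would ammonium help, as the strains tested cannot use inorganic nitrogen. The inference is therefore unsound, and could launch a search for a factor that does not exist.

The base should be changed first. Compare IF-0a with ammonium-free modified M9 at identical dye and cell density, supplying mannose and Casamino Acids to both. Weaker colour in IF-0a would implicate the fluid. Then screen candidate ingredients in the M9, without vitamins, adding 0.05% Casamino Acids for carbon plates or 20 mM mannose for nitrogen plates.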